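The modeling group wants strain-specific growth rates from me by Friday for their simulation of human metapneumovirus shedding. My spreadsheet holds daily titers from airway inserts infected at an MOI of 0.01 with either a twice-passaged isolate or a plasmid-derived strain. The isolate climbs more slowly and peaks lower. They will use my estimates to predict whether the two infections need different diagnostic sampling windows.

Those predictions would inherit any handicap peculiar to the isolate's stock. Passage can add defective particles that restrain intact virus, and 0.01 is too high to assume they are harmless. Before supplying rates, I will request parallel curves for both strains at 0.001, 0.01 and 0.1, basing my main fit on 0.001. If the slowdown appears only with larger inocula, it is probably an artifact and should stay out of the strain parameters. Little evidence fixes the safe dose for this virus, so my estimates remain provisional until a second, independently made stock agrees.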